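Block N-type calcium channels in a dendrite, watch calcium rise, and you might decide that they admit none. You'd be wrong. They activate potassium channels, so blocking them widens the voltage spike and lets more calcium through other routes. A blocker's effect includes everything it disturbs, directly or indirectly.

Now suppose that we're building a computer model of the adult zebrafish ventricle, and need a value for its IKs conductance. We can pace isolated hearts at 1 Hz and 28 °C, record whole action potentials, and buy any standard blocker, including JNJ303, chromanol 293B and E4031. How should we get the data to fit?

You'd probably add a blocker and tune the conductance until deleting it reproduced the change. But then every consequence of the drug goes into one parameter. Action potential duration, like that calcium signal, has many contributors. In the dendrite the extra effect hid a contribution, whereas extra prolongation here would exaggerate one.

And JNJ303 is the drug to watch. At 10 µM it lengthens APD80, the duration at 80% repolarization, by about 16%, although its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM. That's probably an off-target action, and nobody knows on what.

So use 100 µM chromanol, with time-matched controls. Check that APD80 − APD25 grows. Then give 10 µM E4031 for 30 minutes to block IKr, add chromanol on top, and check that prolongation increases. JNJ303 detectably does neither, so fit only to chromanol responses that do both, allowing for partial block, since this dose may leave much of the native IKs intact.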